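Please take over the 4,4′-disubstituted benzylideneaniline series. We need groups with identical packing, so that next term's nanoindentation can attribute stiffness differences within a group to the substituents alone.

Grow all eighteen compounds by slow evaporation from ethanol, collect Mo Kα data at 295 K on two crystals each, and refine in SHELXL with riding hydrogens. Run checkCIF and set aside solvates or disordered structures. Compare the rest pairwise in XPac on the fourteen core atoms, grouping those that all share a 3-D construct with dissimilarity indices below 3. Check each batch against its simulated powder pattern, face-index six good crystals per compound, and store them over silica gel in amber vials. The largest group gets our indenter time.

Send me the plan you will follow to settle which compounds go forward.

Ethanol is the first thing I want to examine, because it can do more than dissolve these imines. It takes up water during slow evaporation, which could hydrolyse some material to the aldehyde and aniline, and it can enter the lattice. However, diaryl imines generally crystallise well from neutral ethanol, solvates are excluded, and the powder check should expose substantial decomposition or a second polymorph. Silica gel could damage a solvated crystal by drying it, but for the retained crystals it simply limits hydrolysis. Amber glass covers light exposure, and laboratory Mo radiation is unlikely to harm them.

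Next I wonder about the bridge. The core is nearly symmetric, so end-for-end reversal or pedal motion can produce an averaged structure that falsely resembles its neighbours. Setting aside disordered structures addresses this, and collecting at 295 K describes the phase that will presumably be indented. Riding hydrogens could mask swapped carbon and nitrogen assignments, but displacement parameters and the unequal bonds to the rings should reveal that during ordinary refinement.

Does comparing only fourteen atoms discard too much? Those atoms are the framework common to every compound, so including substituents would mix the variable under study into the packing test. But could the comparison leave out whole molecules? A construct need only repeat in three dimensions, which does not require it to fill the crystal. The rest comes from a small amount of experimental evidence on XPac rather than deduction: it sometimes matches only alternate molecules and still reports a 3-D construct. We could then mistake a packing effect on stiffness for a substituent effect.

None of the planned checks would warn us. The threshold of 3 applies only to matched molecules. The second crystal and checkCIF validate each structure individually, and each powder pattern is compared with that compound's own simulation. Excluding solvates does not help either, because the skipped molecules are the imine itself.

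I will therefore follow your workflow with two additions. I will inspect every qualifying construct for skipped molecules, and overlay 30 molecules per pair in Mercury, allowing molecular differences at 20% and 20° tolerances and making sure the cluster extends beyond a double layer. The largest group in which every pair matches completely in both tests will go forward.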